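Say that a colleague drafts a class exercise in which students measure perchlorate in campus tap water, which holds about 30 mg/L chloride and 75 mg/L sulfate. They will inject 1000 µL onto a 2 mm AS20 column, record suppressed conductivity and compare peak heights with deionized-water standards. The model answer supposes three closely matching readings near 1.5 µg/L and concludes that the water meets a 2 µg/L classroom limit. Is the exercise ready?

The conclusion needs more support. At this volume, tap water's matrix can halve peak height near 1 µg/L while replicates still agree. Laboratories get differing results, so have students test their instrument. They should run tap water, tap water plus 2 µg/L, and a 2 µg/L standard in triplicate, then divide the spike's added response by the standard's. Below 85%, they should inject 500 µL or remove matrix anions, and test again. Rewrite the model answer to require 85–115% recovery before declaring a pass.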